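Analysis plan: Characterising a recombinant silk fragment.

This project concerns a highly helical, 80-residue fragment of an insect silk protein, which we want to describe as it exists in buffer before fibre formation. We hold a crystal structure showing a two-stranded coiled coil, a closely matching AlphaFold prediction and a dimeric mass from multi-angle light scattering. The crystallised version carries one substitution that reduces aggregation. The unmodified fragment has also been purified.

The deciding measurements will be length and thickness. Mass cannot separate a long dimer from paired hairpins, and competing packings are so close in energy that a crystal and a prediction may share an error.

After weighing both versions across a tenfold dilution range, we will record size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) under conditions giving one species. Length will be taken from where the distance distribution, P(r), returns to zero. The cross-sectional radius will come from fitting intensity I against scattering vector q as ln[qI(q)] = constant − q²Rc²/2, within the linear range where qRc stays below about 1.3.

An unbroken pair of helices should measure about 120 Å, at 1.5 Å per residue, with Rc near 8–9 Å. A length near 60 Å with Rc of 10–14 Å will prompt us to build a folded-back, four-helix dimer. Because these radii are only empirical guides, we will also compare χ² and residuals for complete models against the entire curve.

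Helix register will be left to crosslinking or mutagenesis. Should scattering prove unusable, we will report the architecture in buffer as untested.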